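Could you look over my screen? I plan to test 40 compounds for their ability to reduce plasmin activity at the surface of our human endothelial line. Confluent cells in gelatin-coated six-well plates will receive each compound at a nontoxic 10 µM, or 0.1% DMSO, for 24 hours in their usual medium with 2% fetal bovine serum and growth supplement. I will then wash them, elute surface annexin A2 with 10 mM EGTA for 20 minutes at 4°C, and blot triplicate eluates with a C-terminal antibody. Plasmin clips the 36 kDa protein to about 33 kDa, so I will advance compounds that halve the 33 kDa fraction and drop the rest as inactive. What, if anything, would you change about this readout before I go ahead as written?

Your readout depends on plasmin making most of the 33 kDa band in these particular cultures. That plasmin can make it does not establish this.

Several possible problems look minor. A C-terminal antibody should see both forms after an N-terminal clip, and the calcium-binding core remains, so EGTA should release both. Using a fraction largely corrects for recovery, the dose is nontoxic, and 24 hours gives a reasonable opportunity for the surface pool to turn over.

The source of the cleavage is harder to settle. Endothelial cells supply plasminogen activators, but your only evident plasminogen source is 2% serum, which also brings plasmin inhibitors. Surface-bound plasmin is partly protected, so there may be some activity, but it could be low. Meanwhile, the annexin A2 tail is susceptible to other proteases, including calpains and cathepsins, which could leave a core of similar size. Cold elution limits cleavage during collection but does nothing about fragment formed earlier.

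If other proteases made more than half of the band, even complete plasmin inhibition could not halve it, and you would discard real inhibitors as inactive. Triplicates and DMSO controls would not reveal this, nor would showing that added plasmin produces the fragment.

I would therefore hold the 40 compounds until you have run one small pilot under the exact screening conditions, comparing vehicle with a fully inhibitory dose of aprotinin and with plasminogen-depleted serum, with and without plasminogen restored. If inhibition and depletion both reduce the fraction by well over half, and restoration brings it back, proceed with aprotinin as the positive control on each blot. Otherwise, screen by measuring plasmin directly on washed cells with added plasminogen and a fluorogenic substrate.

I think there is a substantial chance that the basal band will prove too faint or too independent of plasmin for your cutoff. That is an inferred risk, but I am confident it needs testing before you call any compound inactive.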